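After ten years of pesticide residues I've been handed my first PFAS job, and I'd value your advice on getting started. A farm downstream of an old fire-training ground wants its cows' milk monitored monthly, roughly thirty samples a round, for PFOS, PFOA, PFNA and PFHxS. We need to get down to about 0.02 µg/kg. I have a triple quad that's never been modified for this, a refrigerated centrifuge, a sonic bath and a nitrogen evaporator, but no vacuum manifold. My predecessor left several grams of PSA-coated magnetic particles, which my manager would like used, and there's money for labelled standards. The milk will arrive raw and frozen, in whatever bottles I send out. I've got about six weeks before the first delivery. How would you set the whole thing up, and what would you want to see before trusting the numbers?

I'd use acetonitrile extraction with isotope dilution, which needs no manifold.

1. Fit a delay column between mixer and injector, replace accessible PTFE tubing and use polypropylene vials and caps. Run blanks immediately, since background will probably set your limit.
2. Order labelled versions of all four analytes. Send out blank-tested polypropylene bottles and a field blank.
3. Thaw and homogenise the whole sample. Shake 10 g with 1 ng of each label, 10 mL acetonitrile and 150 µL formic acid. Add 4 g magnesium sulfate and 1 g sodium chloride, shake and centrifuge cold.
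4. Freeze out the fat, then clean 5 mL with 50 mg particles and keep the liquid. Your analytes should mostly stay in acetonitrile, but batches may differ, so compare absolute recoveries against conventional PSA/carbon. Your stock will last only a few rounds.
5. Evaporate at 40 °C, avoiding dryness, and make up to 0.5 mL in methanol. Your target becomes 0.2 ng/mL.
6. Inject 5 µL onto C18 with an ammonium acetate/methanol gradient, using negative electrospray. Sum branched and linear PFOS, and separate taurodeoxycholic acid, which mimics 499/80.

Before reporting, I'd want six spikes at 0.02 and 0.2 µg/kg on three days, with 80 to 120% corrected recovery, RSDs below 20%, matching ion ratios, blanks below 0.006 µg/kg and agreement with a reference material.

If extracts remain dirty, try capturing the PFAS on 20 mg particles from 1 mL defatted extract, diluted twentyfold with water at pH 6. Elute with 2 mL acetone and reconcentrate. Skip organic washes, since solvent alone can release them. Otherwise, use gravity-fed weak anion exchange cartridges.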